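Absorbance spectra are meant to tell a biochemist which amino acids hold the heme in a membrane protein. The protein is kept dissolved in plenty of detergent, yet even a mild one can break a contact with the heme, possibly by parting subunits. The spectrum then describes an altered protein, and the contacts are undercounted.

More generally, a substance supplied in bulk to make a measurement possible can change the thing measured.

Exercise.

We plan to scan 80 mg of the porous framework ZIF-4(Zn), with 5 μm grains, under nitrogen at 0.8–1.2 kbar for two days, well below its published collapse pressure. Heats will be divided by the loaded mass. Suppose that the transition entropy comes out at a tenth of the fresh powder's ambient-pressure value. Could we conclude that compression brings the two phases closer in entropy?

Solution. The comparison assumes that the surrounding medium leaves the sample unchanged, although sheer abundance can make a weak interaction decisive. Nitrogen reaches into the pores much as detergent reaches around the protein. If it disables some of the crystals, their weight still counts, and a loss of working material will be mistaken for a thermodynamic trend.

The analogy cannot tell us how long the change lasts. In ZIF-4, hours near 1 kbar of nitrogen leave the transition roughly 50 K higher even after venting, probably through retained gas. Over half the mass can be inactive, much of it converted to a dense polymorph.

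The conclusion therefore doesn't follow. Treat the recovered powder as a new material, and remeasure its ambient-pressure transition. Use quantitative diffraction above and below that transition to find the active mass fraction, f = 1 − w(dense) − w(untransformed). Report both ΔS(total) and ΔS(total)/f, and compare the pressure runs with the post-exposure reference.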